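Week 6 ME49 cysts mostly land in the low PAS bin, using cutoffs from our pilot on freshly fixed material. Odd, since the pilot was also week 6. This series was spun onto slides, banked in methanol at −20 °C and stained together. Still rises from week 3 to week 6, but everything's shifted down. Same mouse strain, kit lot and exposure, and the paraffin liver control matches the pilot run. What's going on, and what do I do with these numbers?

The likeliest cause is the methanol banking. Cysts fixed and stored in methanol at −20 °C give weaker PAS fluorescence than paraformaldehyde-fixed cysts kept in PBS, so they fall into lower bins while the overall trend survives. The mechanism is unknown. Your liver control clears the reagents, but never went through that storage.

To check, split a fresh prep between your pilot fixation, brief methanol and a few weeks in methanol, staining each with the liver control. This separates fixation from storage effects. If all match, suspect a cohort difference. For future series, use 4% paraformaldehyde for 30 minutes, hold in PBS at 4 °C and stain promptly. Amylopectin granules are water-insoluble, so they don't need alcohol.

Drop the pilot cutoffs here and report continuous, background-subtracted intensities, summarized per mouse. Don't pool with or rescale to the pilot, since dimming may be uneven. The rise is probably real, though if week 3 slides were banked longer, storage could contribute to it.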